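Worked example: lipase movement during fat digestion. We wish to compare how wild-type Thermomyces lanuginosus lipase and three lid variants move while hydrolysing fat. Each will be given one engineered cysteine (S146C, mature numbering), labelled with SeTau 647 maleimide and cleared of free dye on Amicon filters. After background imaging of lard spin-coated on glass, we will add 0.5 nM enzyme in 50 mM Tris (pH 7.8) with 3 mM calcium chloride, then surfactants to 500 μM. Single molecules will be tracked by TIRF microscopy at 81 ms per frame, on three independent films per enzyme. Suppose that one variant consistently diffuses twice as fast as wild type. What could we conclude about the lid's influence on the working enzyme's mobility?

Let's follow one enzyme molecule from its preparation to the film. Normally it lands on fat, opens its lid and attacks an ester bond using the catalytic triad of Ser146, Asp201 and His258. In mature numbering, then, S146C replaces the very serine that performs the attack. Cysteine is a poor substitute in this setting, so our molecule has lost nearly all its activity before it meets the dye. That includes the one we call wild type.

Next we add the maleimide. If the lid keeps the cysteine covered, the molecule stays unlabelled and we never see it. If the dye gets in, it caps the replacement nucleophile and leaves a bulky group in the substrate pocket, probably obstructing lid closure too. A dye on a remote surface would usually be a modest concern, but here every correctly labelled molecule is blocked. Filtering off free dye cannot reverse that.

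Now our molecule reaches the lard. It can still adsorb, move and respond to surfactant, so we may get convincing tracks on all three films. But it cuts no triglyceride, forms no acyl intermediate and releases no fatty acids to alter the surface around it. A twofold difference could reflect how each lid contacts the fat or accommodates the trapped dye, and need not carry over to an enzyme that is turning over.

We can therefore conclude only that one inactive, labelled variant diffuses faster than the inactive reference. We cannot infer the lid's influence on mobility during hydrolysis. We should check the construct sequences, retain Ser146, and put the cysteine at an exposed position away from the active site, lid and lipid-binding face. Then we should confirm that each labelled protein hydrolyses triglyceride comparably to its unmodified parent, accounting for labelling efficiency so that unlabelled molecules cannot supply the activity, and repeat the tracking.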